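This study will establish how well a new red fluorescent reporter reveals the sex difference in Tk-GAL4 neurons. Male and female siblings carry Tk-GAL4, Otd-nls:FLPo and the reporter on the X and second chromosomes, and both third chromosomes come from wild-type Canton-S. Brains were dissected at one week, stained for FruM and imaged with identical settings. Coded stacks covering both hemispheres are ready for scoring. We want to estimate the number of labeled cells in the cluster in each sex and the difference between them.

The primary analysis will be a direct comparison of males with females. A scorer unaware of sex will identify the cluster by position and projections, count cells on each side and flag faint ones, then check the FruM channel. We will average the two hemibrains for each fly and report the difference between sexes with a confidence interval. A permutation test will be used because female counts are likely to be zero.

We considered whether the groups need further division by fru genotype. That matters when females are masculinized with fru^M, since one copy specifies these neurons completely over fru^4-40 but incompletely over a wild-type allele. It also matters when the hypomorphic fru^FLP supplies the recombinase. Here fru lies on unmodified Canton-S third chromosomes in every animal, so neither circumstance applies and deficiency crosses would add nothing.

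We expect about five or six FruM-positive cells per male hemibrain, with some dependence on the reporter, and none in females. The contrast will be reported as the normal sex difference seen with this reporter.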